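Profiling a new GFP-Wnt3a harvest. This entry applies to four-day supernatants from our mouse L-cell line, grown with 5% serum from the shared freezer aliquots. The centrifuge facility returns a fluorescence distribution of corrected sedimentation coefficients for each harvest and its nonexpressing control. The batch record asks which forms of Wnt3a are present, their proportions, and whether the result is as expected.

1. Trace the aliquot to its bottle and record any 56 °C treatment. Adding serum does not guarantee functional afamin. After heat inactivation, the expected result is a reduced carrier complex and predominantly high-molecular-weight Wnt3a.

2. If the serum was heated or its history is missing, set up matched cultures from one unheated lot. Leave one portion alone, heat a second, and heat a third before adding purified afamin. This measures the effect for our lot, and rescue points to the carrier.

3. Submit the media without concentrating them or adding detergent, to preserve the assemblies.

4. Mark 7.0 S as afamin-bound and about 9.6 S upward as probable trimer and larger forms. Mark 4.2 S as background if the control shares it.

5. Record area fractions, because broad peaks hold more than their height suggests. Large forms contribute around half even with unheated serum.

6. Keep harvests rich in large forms until reporter activity per background-corrected fluorescence is known. These forms appear functional and can be dissociated by Wnt-binding proteins.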